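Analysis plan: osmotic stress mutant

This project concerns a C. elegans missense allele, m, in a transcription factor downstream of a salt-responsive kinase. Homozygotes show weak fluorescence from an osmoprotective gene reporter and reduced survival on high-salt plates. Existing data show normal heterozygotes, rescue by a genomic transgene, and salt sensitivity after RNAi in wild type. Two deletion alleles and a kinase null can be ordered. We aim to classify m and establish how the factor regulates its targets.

Calling m an inactive activator now could reverse both the allele's class and the protein's default activity. A signal-controlled switch fixed in repression fits the same observations. That precedent rests on one gene and its frequency is unknown, so the following tests will decide.

The primary comparison will be reporter intensity in m/m on gene-specific RNAi versus empty vector, with wild type treated in parallel. Recovery will indicate an actively harmful product. Survival will be analyzed separately against the null level. Negative results will count only with confirmed knockdown.

We will then compare wild type, m/+, m/m, m/null, null/+ and null/null. Greater severity in both m/m and m/null than in null/null will indicate harmful activity. Equal or milder defects throughout, without reversion, will indicate loss of function.

Normal function will be inferred from several endogenous targets in both deletions and wild type, on standard and high salt. We will report a switch only if deletion abolishes induction and restores basal expression in the kinase null, with that restoration reversed by a wild-type transgene.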